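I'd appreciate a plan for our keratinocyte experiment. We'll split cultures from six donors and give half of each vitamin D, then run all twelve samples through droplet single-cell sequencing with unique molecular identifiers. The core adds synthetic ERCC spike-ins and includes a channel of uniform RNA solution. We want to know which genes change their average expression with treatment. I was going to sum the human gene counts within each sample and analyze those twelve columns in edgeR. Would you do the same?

Yes, I would. The spike-ins would need thought if you were using their scatter to decide how much cell-to-cell variation is technical. In some droplet controls made from uniform RNA, ERCCs are noisier than the sample's own genes, which show almost pure counting noise once droplet totals are considered. A baseline built on those ERCCs is too high. Experience differs among laboratories, so that use requires comparing the two in one's own control.

Your test takes its variance from human genes across replicate cultures. The spike-ins never set a baseline, so their noise has no bearing on it. Follow the ordinary workflow.

1. Remove empty droplets, damaged cells and likely doublets, using consistent criteria across samples.
2. Sum the raw counts for each human gene within each sample. This makes the culture your unit of replication, as it should be, since cells from one culture aren't independent replicates of the treatment.
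3. Build a design with donor and treatment terms, written as `~ donor + treatment`. Each treated culture is then compared with its own untreated partner.
4. Remove weakly expressed genes with `filterByExpr`, then normalize with `calcNormFactors`. Together with library sizes, those factors allow for differences in cell number, sequencing depth and RNA composition.
5. Run `estimateDisp` with your design. The negative binomial model will then reflect both biological and technical variation among the samples, as measured on the genes themselves.
6. Fit the model with `glmQLFit` and test the treatment coefficient with `glmQLFTest`.
7. Adjust the P values by the Benjamini–Hochberg method, with a false discovery rate chosen beforehand, such as 5%.

Go ahead with your twelve columns, and report the genes that pass along with their log fold changes.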